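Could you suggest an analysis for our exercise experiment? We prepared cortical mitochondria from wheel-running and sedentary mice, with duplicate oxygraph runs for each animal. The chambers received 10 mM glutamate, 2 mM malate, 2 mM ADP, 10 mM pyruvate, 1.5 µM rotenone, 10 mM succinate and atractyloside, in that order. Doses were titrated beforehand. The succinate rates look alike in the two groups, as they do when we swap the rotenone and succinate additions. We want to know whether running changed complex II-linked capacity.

Compare the succinate plateaus as they stand, using an ordinary two-group analysis. Matching rates after rotenone can mislead when the chamber was started on α-ketoglutarate and malate, which can suppress succinate oxidation, probably by favouring the complex II inhibitor oxaloacetate. Your chambers contained glutamate and no added α-ketoglutarate. Glutamate supports oxaloacetate removal, so you already have the appropriate background and need neither new runs nor a correction.

1. Take the oxygen consumption rate from a stable stretch after succinate and before atractyloside. Choose the window by the same rule for every trace, ideally without knowing the group.
2. Apply your usual instrument background correction and divide by the mitochondrial protein in the chamber.
3. Average the duplicates so that each mouse contributes one value.
4. Plot those values and estimate the difference between runners and sedentary mice with a 95% confidence interval. Welch's t test is suitable for independent animals. If you isolated them in matched daily batches, include the day as a block.
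5. Treat the complex I-linked rate before rotenone and the rate after atractyloside in the same way. Divide the phosphorylating succinate rate by the atractyloside rate to get the respiratory control ratio. Show it beside the absolute rates, because both rates can move together without changing their ratio.
6. Analyse the runs with the swapped order separately, using the plateau reached once both succinate and rotenone are present, and present them as confirmation.

If the interval includes zero and excludes changes large enough to matter biologically, report that complex II-linked capacity was similar under these conditions. If it is wide, say that you detected no difference and give the range of effects still compatible with the data. List the additions in your methods, and phrase the conclusion in terms of respiration, since a statement about succinate dehydrogenase itself would need a direct assay.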